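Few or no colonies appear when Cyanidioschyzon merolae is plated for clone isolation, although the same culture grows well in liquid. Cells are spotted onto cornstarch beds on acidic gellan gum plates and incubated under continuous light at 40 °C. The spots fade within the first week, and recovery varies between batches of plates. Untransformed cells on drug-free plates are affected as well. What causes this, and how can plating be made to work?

The likeliest cause is light stress, since sparse cells lack the self-shading of a liquid culture. Batch variation also implicates the plates.

1. Shade plates with paper to about 20 µmol photons/m²/s until colonies appear, usually in two to four weeks.
2. Prevent drying and carbon limitation with a humid box and 2 to 5% CO2.
3. Autoclave gellan separately from the acidic medium and mix just before pouring, because hot acid hydrolyses it. Use fresh plates and washed, ethanol-sterilised starch.
4. Spot log-phase cells gently, with nurse cells spotted nearby.

To distinguish these, spot a wild-type dilution series on two plate batches, shaded and unshaded. Rescue by shading indicates light, while a persistent batch difference indicates preparation. Meanwhile, isolate clones by limiting dilution in 96-well plates.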